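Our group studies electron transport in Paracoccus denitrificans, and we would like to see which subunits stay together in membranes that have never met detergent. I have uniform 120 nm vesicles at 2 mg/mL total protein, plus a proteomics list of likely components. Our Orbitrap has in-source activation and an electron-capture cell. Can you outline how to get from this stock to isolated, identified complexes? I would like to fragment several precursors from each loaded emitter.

The usual plan is to remove all glycerol and add a strong supercharger from a liposome protocol, but that recipe was built for a different membrane. Synthetic liposomes hold up to 1,000 lipids per protein. Yours probably hold 30–50, so there is far less lipid to shed, while their crowded surfaces encourage aggregation that can end a spray early.

Use glycerol itself as the supercharger. It raises charge modestly and also stabilizes the vesicles. Dilute your stock to about 300 μg/mL protein, finishing at 500 mM ammonium acetate and 5% (v/v) glycerol. Load uncoated 4–5 μm emitters and apply 1.2–1.5 kV through a platinum wire. Begin near −160 V desolvation and 300 °C, leaving the collision cell at about 5 V for surveys.

Since 5% is not an established optimum, spray a matched sample without glycerol, keeping settings, emitter size and position unchanged. Keep the additive if more complexes resolve and the signal outlasts an acquisition. Then isolate each precursor and combine electron capture with collisional fragmentation, averaging about 2,000 microscans. Expect deeply embedded proteins to be underrepresented.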